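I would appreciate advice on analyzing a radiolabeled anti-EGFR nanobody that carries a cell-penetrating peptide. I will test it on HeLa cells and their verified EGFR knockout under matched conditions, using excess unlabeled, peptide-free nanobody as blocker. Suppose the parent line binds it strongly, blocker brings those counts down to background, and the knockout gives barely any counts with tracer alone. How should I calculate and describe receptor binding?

With those readings, use ordinary subtraction. Average the replicate counts from parent cells with tracer alone, subtract the average from parent cells with blocker, and report the difference with its replicate uncertainty.

That calculation becomes misleading when a conjugate binds away from its receptor and the blocker displaces some of that binding. The reason to consider it is that an anti-EGFR nanobody with L-penetratin binds substantially to nominally receptor-negative HEK293 monolayers, where excess plain nanobody removes part of the signal. A conjugate behaving that way cannot be assigned to its receptor by competition alone.

Your knockout would settle the matter. If cells verified to lack EGFR hardly bind the tracer even without blocker, there is almost no off-target binding available to displace. Complete blocking on the parent line also means that incomplete competition is not hiding receptor signal. No further correction is needed.

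Show the knockout counts alongside the total and blocked parent counts, and describe the difference on HeLa cells as EGFR-dependent binding.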